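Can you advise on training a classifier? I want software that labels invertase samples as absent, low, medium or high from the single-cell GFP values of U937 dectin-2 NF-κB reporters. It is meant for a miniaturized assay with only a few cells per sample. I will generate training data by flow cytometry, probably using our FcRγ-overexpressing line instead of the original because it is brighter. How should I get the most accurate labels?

Your choice of cells matters most, since no classifier can recover information that GFP doesn't contain. FcRγ overexpression makes this reporter brighter and more sensitive, but also noisier and bright at rest, and its channel capacity for dose drops almost by half. With few cells per sample, you can't average that noise away.

Before training, run both lines through nine or ten invertase doses, including none, gathering about 100,000 cells apiece. Discretize fluorescence and obtain capacity by maximizing H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, with H = −Σp log₂p. Correct for bias by resampling at several sizes N and taking the intercept against 1/N. Randomized labels should carry nearly zero bits. Perfectly separating four equally likely classes takes two bits, so a lower capacity means pooling cells for each call.

Use the higher-capacity line, which you should expect to be the original. Estimate its GFP distribution for each class, and label samples by the largest summed log-likelihood across their cells. Then set the number of cells per sample to the smallest that meets your accuracy target on a separate day's data.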